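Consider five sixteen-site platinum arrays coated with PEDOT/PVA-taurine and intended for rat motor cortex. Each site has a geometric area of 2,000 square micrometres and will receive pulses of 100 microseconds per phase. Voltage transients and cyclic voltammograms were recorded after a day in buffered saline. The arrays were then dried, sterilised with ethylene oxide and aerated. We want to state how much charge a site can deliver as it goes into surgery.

During a charge-balanced biphasic pulse, the voltage first jumps by a resistive access voltage, Va, and then changes further as the interface charges. If the cathodic phase ends at Vend, the polarisation is E = Vend − Va.

Let I be the current that brings E to −0.6 V against Ag/AgCl. For phase width t and area A, the charge injection limit is therefore CIL = I × t / A. Here each microampere corresponds to 0.005 mC/cm².

It follows that CIL depends on the charge accessible within t. Voltammetry counts charge accessible over seconds, so unchanged storage capacity cannot establish unchanged CIL. Drying and ethylene oxide treatment are expected to reduce I, making the fabrication value too generous.

Write CIL(after) = r × CIL(before). Sparse evidence suggests that r is below one but gives no general value, so CIL(after) must be measured. Rehydrate the same arrays completely, find I under identical conditions and average the sites within each array to obtain its r.

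State CIL(after) as the pre-implant figure. Since E also depends on the surrounding medium, check it again in cortex.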